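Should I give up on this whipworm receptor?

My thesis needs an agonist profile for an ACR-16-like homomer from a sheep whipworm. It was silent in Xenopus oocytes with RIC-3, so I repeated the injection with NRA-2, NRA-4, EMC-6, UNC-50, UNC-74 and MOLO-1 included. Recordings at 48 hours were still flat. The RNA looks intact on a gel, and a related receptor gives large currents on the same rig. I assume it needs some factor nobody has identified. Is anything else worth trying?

You may already own the factor you need. The effects of accessory proteins do not simply add up, and several that work individually can give almost nothing together. An incomplete, overexpressed set may upset assembly, or the extra RNA may compete for translation. Your flat traces therefore exclude none of the six. Of the steps below, the second matters most.

1. Set up receptor plus RIC-3 as the reference, with your working relative as a positive control.
2. Put most of your oocytes into three groups: reference plus NRA-2, reference plus NRA-4, and reference plus EMC-6. Do not treat the NRA proteins as a unit. NRA-2 is the best-supported candidate, while UNC-50, UNC-74 and MOLO-1 are low priorities.
3. Inject 12.5 ng of each cRNA in 50 nL. Test 12 to 15 cells per group with 100 µM acetylcholine, and expect scattered responses of tens of nanoamperes.
4. Compare groups on the same day and continue to at least day three. At 48 hours, you may see only half the day-three current.
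5. Confirm the leading group in a new batch. Add other proteins to it individually, retaining a combination only if it exceeds the best single addition. Some combinations do help, so try pairs if every single fails.
6. To distinguish interference from overload, top up the smaller mixes with an unrelated cRNA until total RNA matches. If the filler lowers current as much as the extra helper does, suspect overload.
7. If currents are still too small for curves, swap in the large intracellular loop of your working relative and screen again. This can raise current severalfold.
8. If you use that chimera, build the reciprocal one and compare it with the working parent. Loop swaps can shift EC50 values and Hill slopes about twofold and alter relative agonist responses, so report the pharmacology as approximate.

The support for all this is narrow and the ranking of helpers is uncertain, so do not skip the second batch.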